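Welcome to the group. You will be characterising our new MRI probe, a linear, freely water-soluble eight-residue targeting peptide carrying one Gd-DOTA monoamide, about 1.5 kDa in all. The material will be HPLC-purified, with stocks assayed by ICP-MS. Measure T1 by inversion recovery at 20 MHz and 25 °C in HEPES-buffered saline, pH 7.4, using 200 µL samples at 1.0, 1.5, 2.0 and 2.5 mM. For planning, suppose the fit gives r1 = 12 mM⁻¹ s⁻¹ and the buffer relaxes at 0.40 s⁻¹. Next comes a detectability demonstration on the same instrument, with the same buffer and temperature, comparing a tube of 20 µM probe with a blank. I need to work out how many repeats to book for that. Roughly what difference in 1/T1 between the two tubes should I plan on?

Multiplying 12 mM⁻¹ s⁻¹ by 0.020 mM gives 0.24 s⁻¹, but that assumes the probe relaxes water as efficiently at 20 µM as at concentrations at least fifty times higher. At 20 MHz, relaxivity depends strongly on how slowly the chelate tumbles. Gd-DOTA typically gives 4 to 5 mM⁻¹ s⁻¹, and a flexible 1.5 kDa conjugate with one bound water perhaps 6 to 8. So 12 is high for your molecule, and I would want to know why before extrapolating.

An underestimated concentration would inflate the slope, but ICP-MS counts gadolinium directly. Free gadolinium relaxes water well, but it would have to account for most of the metal, which is implausible for an HPLC-purified DOTA complex. There is no protein in the buffer to bind the probe, and a few millimolar peptide should barely change the viscosity. Unusual rigidity or extra second-sphere water could help, though neither is expected on this scale in a short linear peptide.

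Self-association is harder to dismiss. A freely soluble peptide can form clear solutions of oligomers or micelles, which tumble slowly and raise r1. If assembly is well established by 1 mM, all four points could lie on a convincing straight line whose slope belongs to the assemblies. At 20 µM they may dissociate and lose that advantage. This is only an inference, but your calibration cannot exclude it.

Assuming a monomer relaxivity of 7, the difference becomes 0.14 s⁻¹, or 0.54 against 0.40 s⁻¹. Since repeats scale with the inverse square of the difference, that needs about three times as many as 0.24 s⁻¹ would. Before confirming the booking, measure a quick dilution series from 1 mM to about 50 µM and see whether the buffer-subtracted rate per millimolar falls.

I am fairly confident that the lower figure is the better basis for booking, though less sure of the mechanism. Plan on a difference of about 0.14 s⁻¹.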